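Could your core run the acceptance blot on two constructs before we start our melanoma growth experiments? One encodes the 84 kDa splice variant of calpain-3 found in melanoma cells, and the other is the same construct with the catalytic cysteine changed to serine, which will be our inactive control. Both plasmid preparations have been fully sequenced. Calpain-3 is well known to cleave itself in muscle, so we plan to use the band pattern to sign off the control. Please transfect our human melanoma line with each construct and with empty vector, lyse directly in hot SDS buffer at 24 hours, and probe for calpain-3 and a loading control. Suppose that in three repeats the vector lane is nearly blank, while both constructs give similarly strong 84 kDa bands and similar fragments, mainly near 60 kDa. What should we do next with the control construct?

Full sequencing makes an incorrect mutation very unlikely, and three repeats argue against a one-off tube swap. Serine in place of the catalytic cysteine should remove essentially all protease activity, so the fragments are poor grounds for suspecting a working mutant. The nearly blank vector lane ties the bands to your constructs, and lysis directly in hot SDS leaves little opportunity for cleavage during preparation. The fragments most likely existed in the cells.

What produces them? Your acceptance test depends on their coming from self-cleavage, but that expectation comes from muscle calpain-3. You have a different splice variant in a different cell, and nothing here shows that it cleaves itself under these conditions. Other proteases, including the ubiquitous calpains, could cut exposed regions and leave a product near 60 kDa, and internal translation starts could also give shorter forms. Either would affect both constructs alike. Endogenous calpain-3 might cut the mutant, although the vector lane suggests there is little available.

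If self-cleavage were substantial, the wild type should show less full-length protein and more fragment than the mutant. You see neither. The simplest reading is that these bands are largely independent of the construct's own catalytic site, so the blot cannot distinguish active from inactive enzyme. Remaking the mutant would give you the same sequence and almost certainly the same pattern.

The open question therefore concerns your wild type. If it is catalytically idle in this line, the growth experiment would compare two inactive proteins, and equal growth could be misread as showing that calpain-3 proteolysis has no effect. The blot does not prove it idle, since it could cut other substrates without much self-cleavage.

Keep the control construct, accept it on its sequence and comparable expression, and drop the band pattern as the criterion. I am confident about that, and much less sure of the wild type's activity. Before interpreting growth differences in catalytic terms, have us compare cleavage of a coexpressed calpain-3 substrate across both constructs and empty vector, looking for a product specific to the wild type.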